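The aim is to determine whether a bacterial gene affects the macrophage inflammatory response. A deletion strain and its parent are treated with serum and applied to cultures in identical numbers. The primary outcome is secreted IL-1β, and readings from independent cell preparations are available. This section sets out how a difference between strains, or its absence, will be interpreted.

Conclusions will await intracellular counts, since heavier ingestion of the deletion strain could obscure reduced induction per bacterium. With and without serum treatment, we will record each strain's IL-1β and percent uptake, defined as 100 × antibiotic-protected colony count / inoculum count.

Release can be independent of ingestion, and opsonization may suppress it directly. We will therefore ascribe a result to uptake only with support from a confirmed phagocytosis block in both strains or from inocula titrated to equal internal loads. Lower mutant release at equal loads will support a contribution by the gene.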